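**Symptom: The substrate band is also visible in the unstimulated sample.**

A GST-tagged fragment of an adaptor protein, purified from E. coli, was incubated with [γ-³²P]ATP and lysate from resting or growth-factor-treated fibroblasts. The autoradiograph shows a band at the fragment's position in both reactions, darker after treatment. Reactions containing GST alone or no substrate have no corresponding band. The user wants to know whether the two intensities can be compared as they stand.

Compare the intensities as usual, and read the resting signal as basal activity in the lysate. Phosphate attached by a bacterial host can create false signal in mobility-shift assays, which register old and new phosphate alike. Here the readout is radioactivity, so only phosphate transferred during the reaction is counted, and no phosphatase pretreatment is needed to interpret it. Previously occupied sites could lower incorporation but cannot produce a labeled band. Using one substrate batch and an unsaturated exposure, subtract local background, normalize to substrate loading, and report the treated-to-resting ratio across replicates.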